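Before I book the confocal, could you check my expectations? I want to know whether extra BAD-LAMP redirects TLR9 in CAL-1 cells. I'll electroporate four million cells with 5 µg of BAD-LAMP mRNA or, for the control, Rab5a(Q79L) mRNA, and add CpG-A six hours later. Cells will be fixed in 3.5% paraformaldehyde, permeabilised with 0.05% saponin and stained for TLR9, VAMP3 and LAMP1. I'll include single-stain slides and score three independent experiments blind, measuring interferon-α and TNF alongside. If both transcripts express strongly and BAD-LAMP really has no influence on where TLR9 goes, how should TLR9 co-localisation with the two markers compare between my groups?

Let's ask what each treatment does to the endosomes. Both groups receive a pulse, mRNA, CpG-A, fixative and saponin, so those effects should be broadly shared. The proteins they make are where we lose the match. Rab5a(Q79L) hydrolyses GTP poorly and stays active, driving early endosomes to fuse and disrupting their maturation and recycling. Our control therefore alters the very route we want to measure.

Would that matter by six hours? Electroporated mRNA is translated within hours, and we are assuming strong expression, so we should expect enlarged endosomes by the time CpG-A arrives or soon afterwards. TLR9 entering them will tend to be held with early and recycling markers such as VAMP3. These swollen compartments can also accumulate LAMP1, so overlap with LAMP1 no longer reliably means delivery to a normal late endosome. This is likely to be a conspicuous effect, and single-stain slides cannot correct it.

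We might also worry that abundant BAD-LAMP crowds or remodels endosomal membranes. That could matter when interpreting a real effect, but if it moved TLR9 it would contradict our assumption of no influence. Under that assumption, the BAD-LAMP cells show ordinary trafficking and the control cells are the abnormal ones.

So we should not expect equal co-localisation. Most likely, the BAD-LAMP group will show less TLR9 with VAMP3 and more in separate LAMP1-positive late endosomes than the Rab5a(Q79L) group. Total LAMP1 overlap is less predictable, because hybrid compartments could narrow or reverse that difference. Early retention could also favour interferon-α over TNF in the control, making an inactive BAD-LAMP appear to redirect both the receptor and its signalling. Before booking, we should replace the control with a matched amount of neutral mRNA, such as non-fluorescent luciferase, and ideally include mock-electroporated cells. Against that baseline, we would expect no difference for either marker. Rab5a(Q79L) can stay as a positive control for disturbed trafficking.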